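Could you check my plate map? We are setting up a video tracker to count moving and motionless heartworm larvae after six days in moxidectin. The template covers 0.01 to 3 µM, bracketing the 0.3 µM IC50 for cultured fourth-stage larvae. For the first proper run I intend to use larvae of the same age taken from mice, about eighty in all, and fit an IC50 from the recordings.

Your template stops too low. Mouse-reared larvae take over a hundred times more moxidectin to paralyse, so you could film eighty larvae and get no curve. Whether culture weakens larvae or mice select tough ones, the next step is the same. Track a few from each source for six days in vehicle and 0.3, 3, 30 and 100 µM, skipping anything that precipitates. Then rebuild the map around the dose that stops half the mouse-reared larvae, or report the IC50 as above the highest soluble dose if none does.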